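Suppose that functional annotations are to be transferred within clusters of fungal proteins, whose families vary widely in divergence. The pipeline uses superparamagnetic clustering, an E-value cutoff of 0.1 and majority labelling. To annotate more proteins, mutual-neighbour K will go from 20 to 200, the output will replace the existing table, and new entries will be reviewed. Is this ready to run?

Notice that the change reaches further than the review does. Widening a neighbourhood gives settled items additional links, and these can spoil their grouping, probably by obscuring the edges of groups. Proteins with correct functions could thus inherit wrong ones, while a review confined to new entries reports success.

The plan needs revising. With a large rise in K, old members can account for most added errors although newcomers are largely correct. That proportion is not well established, so score retained, gained and lost proteins separately against known functions. Build the table in stages, at K=2, 6, 20, 64 and finally all neighbours. After each stage, freeze the clusters that melt without splitting, and pass on only their central members and the unassigned proteins. Stop when additions become too unreliable for annotation.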